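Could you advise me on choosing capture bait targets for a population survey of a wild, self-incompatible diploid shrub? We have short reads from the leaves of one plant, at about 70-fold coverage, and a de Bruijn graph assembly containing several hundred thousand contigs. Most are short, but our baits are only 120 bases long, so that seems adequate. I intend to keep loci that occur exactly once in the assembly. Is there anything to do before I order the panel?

Check first that one copy in your assembly means one locus in the plant. A shattered heterozygous assembly can gain about half its proper length in redundant scraps and lose real sequence too. Your rule would reject good loci whose alleles assembled separately, yet accept paralogs merged into one contig.

1. Obtain expected heterozygosity and haploid size from the read k-mer spectrum. The concern applies from roughly 1% heterozygosity upward.
2. Build several assemblies, including adjacent k-mer step values, since failure can be abrupt. Distrust any that shrinks sharply when the minimum length rises from 200 bp to 1 kb.
3. Align your reads to each, remove duplicates, and calculate depth and SNPs per base. Excess length with too few SNPs indicates expansion, because each allele attracts its own reads.
4. Choose a contiguous assembly that matches your expectations. Within it, set aside targets with about half the usual depth and few SNPs, which suggests splitting, or elevated depth and many SNPs, which suggests merging.

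The size of this effect rests on limited nematode evidence, so let these checks establish it for your shrub.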